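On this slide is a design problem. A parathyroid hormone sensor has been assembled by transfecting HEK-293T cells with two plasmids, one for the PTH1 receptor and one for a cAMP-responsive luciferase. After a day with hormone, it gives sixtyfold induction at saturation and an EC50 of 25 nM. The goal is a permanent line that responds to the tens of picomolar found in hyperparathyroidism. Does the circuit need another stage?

Most people would titrate the plasmids and then add an amplifier, but that trusts an EC50 which transient delivery may have raised more than a hundredfold. The suspected culprit is the huge variation in copy number among cells, and titration leaves it in place. Nor does sixtyfold induction tell you much about low doses.

Instead, integrate at least the receptor, using a Sleeping Beauty transposon with a resistance marker. After some ten days of selection, test the whole surviving population, supplying the reporter by transfection if necessary. Expect most of any improvement to appear before cloning.

Run triplicates from 1 pM to 10 µM for a day, with vehicle, receptor-free cells and the original format beside them. Fit the Hill equation, and repeat on separate days. Then look directly at tens of picomolar. Do the signals rise with dose and clear the vehicle mean by three standard deviations? Another stage is justified only when stable cells, including clones if it is close, fail that test.

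We have too little evidence to predict this receptor's shift, so you must measure it.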